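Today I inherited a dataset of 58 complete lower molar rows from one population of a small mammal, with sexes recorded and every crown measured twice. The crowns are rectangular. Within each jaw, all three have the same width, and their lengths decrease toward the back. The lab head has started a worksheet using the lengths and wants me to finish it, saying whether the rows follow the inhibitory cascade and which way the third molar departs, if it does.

Could my answer depend on using length? It can when width changes along the row, since a wide second molar or a slender third may put area on the other side of the prediction. Here each jaw has a single width. That width cancels from every area ratio, leaving exactly the length ratio, so the direction must agree. I will finish the worksheet with lengths.

First, I will average the duplicate readings and use their differences to estimate measurement error. I will compare males and females before pooling them. A coefficient of variation above about 15% in M2/M1 or M3/M1 would be a rough warning of a mixed sample.

Second, I will calculate D = (M3 − 2M2 + M1)/M1 for each animal and resample whole animals to get a 95% interval for the mean. An entirely positive interval means that the third molar is larger than predicted, and an entirely negative one means that it is smaller. If the interval includes zero, I have no clear departure to report.

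Third, I will regress M3/M1 on M2/M1 by reduced major axis and see whether the estimates are compatible with a slope of 2 and an intercept of −1.

Fourth, because a sample can sit near that line without varying along it, I will test three further predictions for the lengths, allowing for measurement error:

- Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)
- Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)
- Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)

These tests need at least 40–50 complete rows, which I have.

Finally, I will send the lab head the mean deviation with its interval, the regression, and the variance results. One statement of direction will serve for these teeth.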